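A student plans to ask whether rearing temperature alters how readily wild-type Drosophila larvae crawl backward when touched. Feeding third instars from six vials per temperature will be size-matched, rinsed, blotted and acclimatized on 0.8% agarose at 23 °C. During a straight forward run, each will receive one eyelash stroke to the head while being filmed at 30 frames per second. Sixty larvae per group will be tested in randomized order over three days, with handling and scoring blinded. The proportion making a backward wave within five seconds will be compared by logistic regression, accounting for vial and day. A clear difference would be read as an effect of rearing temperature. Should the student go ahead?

The camera records a backward wave whatever its cause, so one concern is that the groups might differ in spontaneous reversals. However, larvae in a straight forward run on plain agarose seldom back up unprompted, and they usually end runs by pausing and turning. With a five-second window and the touch visible on film, that background is unlikely to create a clear difference, so I would not require a sham group. A head withdrawal could be mistaken for a reversal, but a wave travels along the body for roughly a second, which gives ample frames to distinguish them.

Rearing temperature also changes developmental rate and body size, which could alter both responsiveness and the effective strength of a stroke. Choosing feeding third instars and matching their size deals with this about as well as is practical, and it avoids the behavioral shift at wandering. Hand-delivered strokes vary, but with a blinded handler and randomized order, that should add noise without favoring either group. An eyelash usually evokes a mixture of pauses, turns and reversals, so there should be room to see a change in either direction.

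Temperature during the test could directly affect crawling, but such small animals equilibrate with the agarose quickly, and all are acclimatized at 23 °C. Any lasting physiological adjustment to the rearing temperature is part of the effect being asked about. The same applies to indirect effects through growth or food, since the student is not claiming a particular neural mechanism. Rinsing and blotting remove food and excess water that might cushion the touch, and the analysis accounts for shared vials and days.

I would tell the student to go ahead as planned. I am fairly confident that the risk of a misleading result is low, and a clear difference can reasonably be read as an effect of rearing temperature on backward crawling after touch at 23 °C.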